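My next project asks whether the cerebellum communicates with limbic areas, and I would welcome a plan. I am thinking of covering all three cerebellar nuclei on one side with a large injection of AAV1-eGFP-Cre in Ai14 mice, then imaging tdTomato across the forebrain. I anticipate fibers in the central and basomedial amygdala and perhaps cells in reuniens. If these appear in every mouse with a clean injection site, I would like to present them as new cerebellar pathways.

Arrange independent confirmation, such as retrograde tracing of every proposed step, before calling either region a cerebellar target. Both receive parabrachial input, and your virus tends to infect some parabrachial neurons even from clean-looking sites. Injections covering all three nuclei leak more and give dense ipsilateral fibers in just those amygdala divisions. Leakage can also recur in every mouse.

Consider a smaller, dorsal injection away from the peduncle, a workable choice that is not proven better and may miss real outputs. In the lateral nucleus, 120 nL gives coverage of most of it but can reach the interposed, vestibular and cochlear nuclei.

Co-inject a Cre-independent, non-transsynaptic marker in a third color. Search those neighbors, the entire ipsilateral parabrachial nucleus and its targets. Parabrachial tdTomato alone could reflect cerebellar input, whereas marker-filled somata suggest leakage or retrograde uptake. Seeing none still allows trace infection. Try excluding substantially infected animals first, and compare what persists with conventional tracing.

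Present the established targets normally, and keep the limbic pathways unresolved pending confirmation.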